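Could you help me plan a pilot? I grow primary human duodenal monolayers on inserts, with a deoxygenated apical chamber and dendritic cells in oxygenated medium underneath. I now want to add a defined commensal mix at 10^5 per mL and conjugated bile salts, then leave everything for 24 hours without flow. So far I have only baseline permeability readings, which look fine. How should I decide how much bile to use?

Choose the dose in wells that already contain the bacteria. Under apical hypoxia, even fasted-state bile can kill the epithelium, and commensals without bile can overgrow and break the barrier. Together they can leave it intact, so insisting that each be tolerated alone could make you discard a working condition.

1. Use dendritic cells, your intended inoculum and the final oxygen conditions from the first plate.
2. Run replicate wells at 0, 2, 4 and 8 mM bile salts, at 4:1 bile salt to phosphatidylcholine, each with and without bacteria. Add sterile 0 and 4 mM wells in air to isolate oxygen's effect.
3. At 24 hours, perform live/dead staining and measure Lucifer Yellow permeability: basal volume × basal concentration / (area × time × apical concentration). Dead monolayers can look intact by brightfield or actin staining.
4. Measure basal cytokines, including TNF-α and IL-10, and each strain's abundance by viability qPCR.
5. Compare combined wells with hypoxic wells lacking both additions, setting pass margins from replicate variation. Bile-only and bacteria-only wells help explain the outcome, but they do not have to pass.
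6. Verify inoculation in any damaged combined well, since a failed inoculum leaves bile unopposed.
7. Take the passing dose nearest the fasted level of about 4 mM. Do not halve it for safety without testing, because less bile may permit overgrowth. A decline in bile-sensitive strains disqualifies a dose only if you need those strains.

Expect protection to fail by around 12 mM. If you need high doses, try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, then retitrate, because mucus changes bacterial growth.

The evidence for mutual protection is narrow, does not cover doses below 4 mM, and leaves the mechanism unresolved. Repeat the pilot for each donor and consortium, and for flow, longer exposures or strongly deconjugating communities.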